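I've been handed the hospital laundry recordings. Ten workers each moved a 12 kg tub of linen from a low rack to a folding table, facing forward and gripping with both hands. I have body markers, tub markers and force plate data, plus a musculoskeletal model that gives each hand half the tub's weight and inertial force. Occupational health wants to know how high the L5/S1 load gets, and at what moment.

My worry is that rack and table still bear weight while my model assigns everything to the hands. That makes the first and last quarters of handling unreliable: peaks could be up to about 25% high and shifted towards pickup or placement. I'll extract those peaks separately. Lacking measured hand forces, I'll check that the maximum vertical pelvis residual, the model's artificial balancing force, stays below 5% of peak net external force. Whole-phase averages could hide a spike. Findings differ between labs, so I'll request instrumented-handle trials before committing to either number.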